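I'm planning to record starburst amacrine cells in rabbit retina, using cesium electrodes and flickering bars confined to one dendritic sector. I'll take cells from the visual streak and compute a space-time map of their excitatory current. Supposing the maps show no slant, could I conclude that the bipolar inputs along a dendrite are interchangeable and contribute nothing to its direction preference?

Your electrode would report many sources as one signal. Such a blend can look featureless even when its ingredients differ sharply, because each is buried among the others. People imaging calcium in inner-ear hair cells meet this when a persistently bright zone, probably dye trapped in organelles, masks a real fall elsewhere in the cell. They see the difference by profiling along the cell.

Your counterpart of the whole-cell brightness is the current from all the overlapping bipolar fields that a bar touches. An unslanted map would argue against a large timing gradient, but calling the inputs interchangeable could discard a real mechanism.

Model neurons become almost as selective from differences in input size, orientation or surround as from differences in kinetics, and their bar-noise maps don't betray it. For rabbit starbursts that is only a suspicion, so make testing it your central experiment. Image glutamate release along the dendrite, with regions small enough to avoid merging terminals. Use bars at several orientations to obtain each input's time course, width, elongation and surround, and plot these against distance from the soma. Then sum the fitted inputs and see whether they predict motion responses withheld from the fit.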